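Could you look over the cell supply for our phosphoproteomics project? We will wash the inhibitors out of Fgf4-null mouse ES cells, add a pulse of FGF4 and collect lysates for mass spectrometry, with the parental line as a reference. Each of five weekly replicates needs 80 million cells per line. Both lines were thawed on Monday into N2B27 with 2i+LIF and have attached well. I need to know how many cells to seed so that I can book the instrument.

Change the maintenance medium before booking. Over weeks in serum-free 2i+LIF, Fgf4 mutants can fall far behind their parent despite MEK being inhibited in both, leaving later replicates short of material.

1. Grow the mutants on fibronectin with 10% fetal bovine serum added to your 2i+LIF, starting today. Carry the parental reference alongside so that their histories match. Recombinant FGF4 is an unproven substitute while MEK is inhibited.

2. Measure F, the ratio of harvested to seeded cells, at every passage. Two passages before collection, seed at least 80 million/F². If F were four, that would mean five million, plus a margin and your continuing stock.

3. Return the assay dishes to serum-free 2i+LIF at least one full day before inhibitor washout. Serum stimulates phosphorylation and could obscure the response you want.

4. Track cumulative doublings and revise bookings if they flatten. The evidence comes from one laboratory and lacks growth curves, so only your counts can set the calendar.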